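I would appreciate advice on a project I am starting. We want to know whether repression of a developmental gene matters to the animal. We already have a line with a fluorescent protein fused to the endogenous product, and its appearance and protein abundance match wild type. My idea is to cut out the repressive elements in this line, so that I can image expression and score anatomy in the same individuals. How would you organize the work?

I would build four lines: the tagged parent, the untagged parent, and the same precise deletion in each. Edit the backgrounds separately, because a tag and a neighboring deletion rarely recombine apart.

Neither of your checks shows that the fusion is fully active. A mildly impaired protein can support normal development, yet fail to cause the defects that an excess of native protein would. Your design could therefore make important elements look unnecessary.

Use the fluorescent pair for expression. Subtract background, then divide the mutant signal by the parental signal at the same stage and in the same cells. Confirm by RT-qPCR that the transcript responds similarly in both pairs.

Let the untagged pair decide whether anatomy changes, while grading the tagged pair alongside. If derepression is comparable but tagged mutants are less affected, suspect the tag and compare a direct target in the two parents.

Nobody knows how often this happens. If a moderate allele gives the same defect in both backgrounds, you can use your fluorescent line for later phenotyping.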